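Dear student,

Fly geneticists use PCR sizing to find mutants after excising a transposon. Yet a line with a normal-sized product can lack detectable protein, possibly through a tiny, distant regulatory lesion. Insisting on an obvious deletion throws that useful mutant away.

Brain imagers use a brightness cutoff to outline the brain. Electrical recording equipment, probably its cables, can dim real cortex, which is then excluded and looks inactive. Both rules describe typical cases well and discard atypical ones unexamined.

Now to your plan.

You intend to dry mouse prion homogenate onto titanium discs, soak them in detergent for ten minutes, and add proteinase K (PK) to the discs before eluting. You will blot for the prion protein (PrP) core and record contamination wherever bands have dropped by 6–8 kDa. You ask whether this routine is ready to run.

Not quite. Your size drop is another compulsory hallmark, like the deletion or the brightness, and metal-bound PrP may be the real case that lacks it. You would then credit the detergent with cleaning dirty discs. On steel beads, resistant PrP can survive digestion as fainter, unshifted bands. For titanium, that is only a suspicion.

First run infected and uninfected discs, with and without PK, starting at 25 µg/mL for 30 minutes at 37°C. Include free homogenates to confirm normal digestion. Adjust PK until strong signal on uninfected discs disappears, then count whatever PrP remains on infected discs, without requiring a shift.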